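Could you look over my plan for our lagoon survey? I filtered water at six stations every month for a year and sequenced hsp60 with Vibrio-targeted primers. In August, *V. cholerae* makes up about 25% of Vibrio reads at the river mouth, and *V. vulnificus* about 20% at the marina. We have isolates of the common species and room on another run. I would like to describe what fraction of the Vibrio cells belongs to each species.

Use that spare room for calibration, because both figures are probably too high, perhaps about twofold. These two species have hsp60 on both chromosomes, which may raise their read yield along with primer affinity. Copy number cannot explain all the differences among species, so don't simply divide by two.

First, build a genome-derived reference trimmed to your amplicon, with both copies labeled. Filter reads, starting at 90% identity to a Vibrio reference, then classify them and add the copies together by species.

Next comes the step that matters most. Count cells of your isolates, prepare even and uneven mixtures, and process them exactly like your filters, including extraction. The even mixture gives e = read share / cell share. Convert lagoon read shares r with p_i = (r_i/e_i) / Σ(r_j/e_j). For species you lack, try a range of efficiencies and report intervals.

Finally, see whether the formula recovers your uneven mixtures. The twofold expectation rests on little evidence, and your protocol could shift or reverse it. Run total Vibrio qPCR too, since sparse samples give few usable reads.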